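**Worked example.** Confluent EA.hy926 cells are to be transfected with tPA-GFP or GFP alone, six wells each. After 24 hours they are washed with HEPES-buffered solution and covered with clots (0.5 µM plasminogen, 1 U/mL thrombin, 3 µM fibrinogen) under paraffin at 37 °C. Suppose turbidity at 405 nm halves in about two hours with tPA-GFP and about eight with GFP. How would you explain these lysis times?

Your clots need plasminogen converted to plasmin before they can dissolve, and tPA does that efficiently once both are bound to fibrin. If attributing the faster lysis to tPA-GFP were wrong, something else would have to differ between the two sets of wells.

I would first consider the cells' own activators, since EA.hy926 cells make tPA and can lyse fibrin without help. But your GFP wells contain that background too, and they take eight hours. To explain two hours, endogenous activity would have to rise severalfold specifically in the tPA-GFP wells. Both groups undergo the same transfection and thrombin exposure, so there is little reason to expect that.

What the GFP control cannot show is an effect peculiar to expressing a secreted protease. The added tPA will bind some of the cells' PAI-1, which may leave endogenous activator less inhibited. That could well contribute, but it is still a consequence of the added tPA and only affects how you apportion the activity.

Turbidity also cannot distinguish dissolution from a clot pulling away from the light path. Retraction or detachment would have to be much greater with tPA-GFP, and independent of proteolysis, to mislead you. With identical platelet-free clots and paraffin preventing drying, that is unlikely.

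I would read the times straightforwardly. The transfected cells secrete functional tPA-GFP, which raises activator activity at the cell surface and in the clot, generates plasmin sooner and cuts the half-lysis time about fourfold. The slow lysis with GFP most likely reflects endogenous activators, mainly tPA, restrained by PAI-1. The ratio does not mean exactly four times as much tPA, because inhibitor thresholds and feedback from partly digested fibrin make lysis time nonlinear.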